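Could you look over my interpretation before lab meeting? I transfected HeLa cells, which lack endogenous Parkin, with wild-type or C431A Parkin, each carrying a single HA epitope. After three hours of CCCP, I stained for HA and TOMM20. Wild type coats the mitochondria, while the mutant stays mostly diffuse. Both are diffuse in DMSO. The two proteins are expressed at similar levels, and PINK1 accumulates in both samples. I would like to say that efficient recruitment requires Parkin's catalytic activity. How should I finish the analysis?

The usual approach is to compare wild type with C431A and attribute the difference to catalysis, and its weakness is that a self-associating tag can hide that difference. Dimeric GST or oligomeric Ash lets the dead enzyme accumulate through phospho-ubiquitin binding, probably because each bound molecule brings others with it.

Your constructs carry a single HA epitope, which does not self-associate. That problem is therefore absent, and your reading is right. Wild type deposits ubiquitin, PINK1 phosphorylates it, and the new docking sites attract more Parkin. C431A cannot drive this loop, so it is recruited poorly.

Go ahead with the constructs you have. Choose one criterion for overlap with TOMM20, and score over 100 transfected cells per condition in each of three independent experiments, including the DMSO controls. Plot the percentage showing translocation for each experiment, and show your expression and PINK1 blots alongside it. Then state that efficient recruitment requires catalysis under these conditions. Describe the mutant as poorly recruited, since a diffuse image cannot exclude a little binding.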